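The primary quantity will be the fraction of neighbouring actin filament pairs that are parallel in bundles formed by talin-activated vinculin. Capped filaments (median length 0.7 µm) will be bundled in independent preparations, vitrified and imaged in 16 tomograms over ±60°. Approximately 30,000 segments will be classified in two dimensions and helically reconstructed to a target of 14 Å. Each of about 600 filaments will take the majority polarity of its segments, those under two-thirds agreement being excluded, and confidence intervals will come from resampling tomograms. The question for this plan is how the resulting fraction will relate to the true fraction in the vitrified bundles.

The measured fraction should closely track the true fraction in the vitrified bundles, with any residual polarity errors pulling it slightly towards 50%.

Actin polarity is discernible at about 20 Å, so a reconstruction approaching 14 Å will provide an adequate reference, and each filament will be called from roughly 50 segments. Overlapping segments are not fully independent, but pooling them and requiring two-thirds agreement should make wrong calls uncommon.

The missing wedge will make some orientations noisier than others. However, 0.7 µm filaments in thin ice will lie mostly near the specimen plane, and their face-on projections, which carry the polarity information, are sampled at every in-plane angle. Neighbours in a bundle also share nearly the same axis whether they are parallel or antiparallel, so an unfavourable angle affects both kinds of pair alike. It will mainly increase exclusions, reducing the number of pairs without favouring either arrangement.

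A pair is misread when exactly one member is miscalled. As a rough illustration, an independent error rate of 2% per filament would turn a true parallel fraction of 80% into about 78%, and would leave 50% unchanged.

The fraction will therefore be reported as a direct estimate, with the number of retained pairs and the interval from resampling tomograms, which allows for pairs sharing filaments and bundles. An interval wholly above 50% will be read as a parallel preference, one wholly below as an antiparallel preference, and one spanning 50% as no preference detected at that precision.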